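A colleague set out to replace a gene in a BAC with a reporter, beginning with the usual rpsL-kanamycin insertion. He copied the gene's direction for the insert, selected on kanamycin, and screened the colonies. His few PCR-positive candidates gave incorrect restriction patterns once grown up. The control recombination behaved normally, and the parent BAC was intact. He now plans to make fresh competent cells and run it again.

His working control makes fresh cells an unlikely cure. He should first flip the cassette, by exchanging the cassette-binding parts of his primers while leaving the homology arms alone. Even a temporary cassette with its own promoter can leave a BAC unstable in one orientation. Human transthyretin requires it to face against the gene, though that single precedent guarantees nothing here. He should adjust the junction PCRs, retransform positives, and confirm their digest and streptomycin sensitivity after regrowth. The eventual reporter keeps the gene's direction.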